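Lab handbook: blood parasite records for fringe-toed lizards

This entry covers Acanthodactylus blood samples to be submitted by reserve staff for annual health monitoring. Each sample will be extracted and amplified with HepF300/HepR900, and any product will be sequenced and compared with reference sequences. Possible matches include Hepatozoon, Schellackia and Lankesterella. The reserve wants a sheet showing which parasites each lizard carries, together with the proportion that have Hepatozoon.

1. Record every Schellackia or Lankesterella read as "eimeriorinid present, Hepatozoon undetermined", however tidy it looks. Limited Podarcis evidence shows that such a trace can come from an animal carrying both, and we apply that lesson to other hosts.

2. Retest the extract by JM4_F/JM5_R melt-curve qPCR, which reveals co-infections that a single trace conceals. Use 2 µl of 10 ng/µl DNA per 20 µl reaction, with a cutoff at cycle 35.

3. Include a blank and a Hepatozoon standard. These check the run and locate the Hepatozoon peak, near 81°C.

4. Score a co-infection when that peak or a Hepatozoon sequence is obtained, because amplification by itself could be eimeriorinid. Sequence to verify any extra peak about 1–2.5°C higher.

5. If neither is obtained and the controls work, enter "not detected", since qPCR still misses some infections.

6. Screen the remaining lizards by qPCR too, because conventional PCR misses about a quarter of qPCR positives in Podarcis. For N animals, with P positive and U unresolved, send the reserve a detected prevalence of P/N to (P+U)/N.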